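Beads carrying DNA designed to catch lead also catch cadmium and cobalt when loaded in dilute buffer. The DNA backbone and beads offer countless indiscriminate sites, so the lead recovered overstates true recognition. Any support with enough surface can take a large share of a trace substance.

**Exercise.**

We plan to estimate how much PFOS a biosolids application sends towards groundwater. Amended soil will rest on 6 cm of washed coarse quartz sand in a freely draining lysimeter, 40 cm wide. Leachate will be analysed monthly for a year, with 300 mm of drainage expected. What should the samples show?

**Solution.** Here too, a dilute solute crosses an extensive support before being measured. The sand corresponds to the beads, but we measure what escapes, so the result will be low and the biosolids will seem safer than they are.

Quartz itself binds little. PFOS collects at air-water interfaces in drained sand, and each centimetre delays breakthrough by roughly 65 mm of drainage, uncertain severalfold. This bed needs about 390 mm, more than the year supplies.

Substitute stainless mesh on a perforated plate, which should avoid the delay, or size the bed to cost under 30 mm. Compare PFOS with bromide under unsaturated flow, and afterwards extract any bed with its pore water.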